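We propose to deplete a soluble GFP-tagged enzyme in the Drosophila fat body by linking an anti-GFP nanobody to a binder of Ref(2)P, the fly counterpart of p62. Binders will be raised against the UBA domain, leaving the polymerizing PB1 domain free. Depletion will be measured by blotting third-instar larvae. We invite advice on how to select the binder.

This paragraph treats an unoccupied assembly domain as a working one. Yet a polymer may fall apart when bound somewhere else, and lose any function that depends on clustering. Your dispersed enzyme cannot cluster Ref(2)P itself, so a disruptive binder could give no depletion, and the whole strategy might be wrongly abandoned.

With mammalian p62, one UBA nanobody breaks up oligomers despite an intact PB1 domain, and its degrader works only on densely assembled targets. The mechanism is unknown, and the same risk in flies is only a suspicion.

Please make retained assembly the selection criterion. Compare Ref(2)P by size exclusion with and without excess binder, alongside an assembly-defective PB1 mutant, and check all fractions on gels. Advance binders that leave it polymerized, and include Ref(2)P fused directly to the anti-GFP nanobody as a positive control.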